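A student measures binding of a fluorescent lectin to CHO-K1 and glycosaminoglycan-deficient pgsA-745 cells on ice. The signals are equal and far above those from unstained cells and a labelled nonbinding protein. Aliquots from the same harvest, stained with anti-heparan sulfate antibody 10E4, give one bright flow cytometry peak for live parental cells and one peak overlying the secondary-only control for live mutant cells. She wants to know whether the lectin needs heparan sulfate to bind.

Question 1. When can equal binding to a mutant and its parent mislead?

Answer. It misleads when the mutant culture contains cells that make heparan sulfate (HS), which can happen even at low passage. If a fraction f binds like the parent, the difference in mean signal falls to (1 − f) times its true value. Such a culture needs subcloning before the comparison can be trusted.

Question 2. Does that explanation fit her experiment?

Answer. It does not. Cells from the very harvest used for binding were uniformly HS-negative in the mutant and positive in the parent. HS producers would have appeared as a bright peak or tail in the mutant histogram. Here f is effectively zero, so she has no reason to subclone.

Question 3. What should she conclude?

Answer. She should take the comparison at face value and report that the lectin binds independently of HS under these conditions. Her unstained and nonbinding controls show that the matching signals are not simply background. Identifying what the lectin does recognise is a separate question.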